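Pancreatic stellate cells collected from a mouse density gradient can pass the usual purity stains while mixed with many cells from the organ's surface. Both populations carry the accepted markers, so the contaminants' properties are credited to stellate cells. A marker is only known to exclude the cell types it has been tested against.

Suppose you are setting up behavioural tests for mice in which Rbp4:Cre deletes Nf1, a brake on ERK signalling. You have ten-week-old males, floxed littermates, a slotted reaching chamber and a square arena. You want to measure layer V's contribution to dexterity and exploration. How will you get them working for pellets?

Here the driver is trusted as the stains were, and the overlooked population is in the liver, where Rbp4:Cre also recombines. Liver effects could therefore be scored as cortical ones. Activating MEK1 with this driver enlarges the liver, and those mice can sicken and die under mild food restriction, by an unestablished mechanism. Nf1 loss affects the same pathway, which justifies suspicion without proving harm.

1. Check liver recombination and liver-to-body weight ratios in a few mutants and littermates of testing age.
2. Avoid chronic rationing. Pilot a 2-4 hour fast, shortest first, before one daily 5-minute session.
3. Inspect body condition daily. At any sign of illness, stop fasting and consult a veterinarian.
4. Record reduced arena activity as possibly systemic unless a brain-restricted deletion reproduces it.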